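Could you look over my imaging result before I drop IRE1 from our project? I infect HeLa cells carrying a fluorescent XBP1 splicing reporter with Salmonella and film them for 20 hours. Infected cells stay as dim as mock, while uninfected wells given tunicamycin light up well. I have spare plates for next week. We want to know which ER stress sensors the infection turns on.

Blot those spare plates for phospho-IRE1 (Ser724) and total IRE1, starting 1 hour after infection. Your reporter needs both cutting by IRE1 and rejoining by the ligase RTCB. Salmonella infection can lower RTCB, and cells can stay dark while phosphorylated IRE1 signals through TRAF2 to JNK. Your bright controls show only that uninfected cells can splice.

Lyse with phosphatase inhibitors at 1, 4, 8 and 20 hours. Divide the infected phospho/total ratio by that of time-matched mock, judge the rise against replicate variation, and verify the band by knockdown. Probe the same lysates for RTCB and phospho/total JNK, then ask whether independent IRE1 siRNAs prevent any JNK response.

A reproducible phosphorylation rise, ideally with IRE1-dependent JNK activation, means IRE1 is active. Report fluorescence separately as splicing output. With only the movies, IRE1 status is undetermined.

Findings differ between labs, and RTCB loss is an unproven explanation, so check your line by adding tunicamycin to infected wells and seeing whether they can still light up.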